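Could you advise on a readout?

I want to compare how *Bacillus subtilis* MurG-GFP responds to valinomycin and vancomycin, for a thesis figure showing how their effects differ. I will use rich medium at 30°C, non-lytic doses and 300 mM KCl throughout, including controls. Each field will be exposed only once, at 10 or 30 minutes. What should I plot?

Bleaching need not trouble your time comparison, since you never revisit a field.

You are, though, asking one marker to distinguish two disturbances. A marker that lives in mobile membrane domains can become concentrated under either, so its most obvious change may be the least discriminating.

Valinomycin clusters MurG's fluid domains, probably through MreB, and the protein remains membrane-bound. Plotting detachment could therefore suggest that valinomycin did nothing. Plotting cells with large foci could suggest that it acts like vancomycin.

Make the main panel the fraction of cells that retain small foci alongside large ones. Both drugs produce the large kind, but valinomycin spares some small foci, whereas vancomycin abolishes them. Treat near OD600 0.3 and keep the two times separate, because the survivors dwindle with longer valinomycin exposure. Put large foci in a second panel as the shared response, and cytosolic fluorescence in a third, adding nisin if you want a reference for real displacement from the membrane.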